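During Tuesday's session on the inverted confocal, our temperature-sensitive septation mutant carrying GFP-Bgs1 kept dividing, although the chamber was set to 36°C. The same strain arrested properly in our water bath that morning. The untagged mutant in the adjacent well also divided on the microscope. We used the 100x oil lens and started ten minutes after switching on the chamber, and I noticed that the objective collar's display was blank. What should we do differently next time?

Your cells were most likely too cool. An oil objective draws heat through the coverslip, and the blank display suggests its heater was off. Ten minutes is also too short to warm the chamber. The water bath arrest and the dividing untagged mutant both point to the microscope.

Next time, check the collar's power and connections, then run it and the chamber for at least an hour, preferably two. Prewarm the medium and dish. Put a fine thermocouple in a dummy well directly above the oiled lens, and adjust until it holds 36°C.

Include wild type, and confirm that the untagged mutant arrests, remembering that cells already septating may finish. If the collar is dead, preheat a full enclosure overnight, use a dry lens, or image samples taken from the water bath.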